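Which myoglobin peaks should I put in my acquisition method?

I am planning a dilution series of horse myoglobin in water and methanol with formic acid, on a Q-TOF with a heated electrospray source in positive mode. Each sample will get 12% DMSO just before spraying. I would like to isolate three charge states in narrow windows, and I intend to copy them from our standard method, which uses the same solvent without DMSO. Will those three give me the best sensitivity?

Probably not. Under these conditions, myoglobin's average charge falls as DMSO rises above about 3%, ending about one to three charges lower near 15%. Your copied windows could sit on fading peaks while stronger ones grow at higher m/z, which is easily mistaken for overall suppression. Results differ between labs, so confirm the direction and size of the shift on your instrument.

1. Prepare one sample without DMSO and one with 12%, keeping the protein and acid concentrations the same. Add the DMSO just before spraying, as you will for the series.

2. Set a wide scan that covers the usual envelope with room on both sides, leaving more toward higher m/z.

3. Infuse the DMSO-free sample and then the 12% sample, without changing the source settings. Flush well, because DMSO lingers in tubing, and run the DMSO-free sample again.

4. Calculate the average charge of each whole envelope as Σ(zI)/ΣI, where I is the intensity at charge z.

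5. Use the difference between the two DMSO-free runs as your yardstick. If DMSO moves the average by more than that, in either direction, centre your windows on the envelope measured in DMSO. Otherwise, keep your existing windows.

6. To place new windows, find the three adjacent states with the greatest summed intensity and convert each using m/z = M/z + 1.007. Acid releases myoglobin's heme, so use the average mass without it, about 16,951.5 Da. An 18+ ion, for example, would appear at m/z 942.8.

If you had to choose today without measuring, lower charge would be the better bet. But the step that matters most is seeing the whole envelope in the solvent you will actually use, so keep the window wide for now and take your three states from the 12% control.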